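Seeing barely stained anthers, a hurried botanist might declare them short of lignin. But the usual dye, phloroglucinol, responds chiefly to one ingredient of that wall polymer. Plenty can remain unseen, probably because its composition has shifted.

A biochemist can be fooled by a sandwich assay, which holds a protein with one antibody and reveals it with another. Standardised on one variant, it may underreport a relative, possibly because being held changes its shape. Both people mistake what responds for what exists, which brings me to your project.

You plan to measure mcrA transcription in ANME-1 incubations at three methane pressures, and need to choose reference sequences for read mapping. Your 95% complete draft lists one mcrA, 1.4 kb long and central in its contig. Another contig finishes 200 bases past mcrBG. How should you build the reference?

Any ready-made gene list favours the forms its software recognises. Your gene caller is the dye or antibody pair, and a cut-off gene is the poorly detected variant. Omit it, and its transcripts could be credited to a similar gene. No calibration factor will repair that, so you need the sequence itself.

Your short mcrA may be the truncated extra copy that some ANME-1 carry, with the operon copy lingering unannotated after mcrG. Look for XerC/XerD-type integrases on either side of it, and search those 200 raw bases against full-length McrA in six frames. If a fragment appears, complete that gene with long reads or sequenced PCR products. Then include both copies, and compare them using only reads that distinguish them.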